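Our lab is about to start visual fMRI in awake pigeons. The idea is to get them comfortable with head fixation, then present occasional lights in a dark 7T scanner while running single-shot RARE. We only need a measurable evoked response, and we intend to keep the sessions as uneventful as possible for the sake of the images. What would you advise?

In uneventful sessions, comfortable pigeons can close their eyes and seem to nod off, so film them viewing the lights first. If they keep watching and respond consistently, change nothing.

You needn't forbid drinking, which scarcely affects head movement or image quality in pigeons scanned your way. Should they nod off, obtain approval to remove water overnight, leave the lower jaw free, and offer 0.2 ml during each 2 s light, with 28 s of darkness afterward. Better wakefulness isn't guaranteed, so check the video again. If the eyes stay open, proceed and describe the result as a response to light and water together.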